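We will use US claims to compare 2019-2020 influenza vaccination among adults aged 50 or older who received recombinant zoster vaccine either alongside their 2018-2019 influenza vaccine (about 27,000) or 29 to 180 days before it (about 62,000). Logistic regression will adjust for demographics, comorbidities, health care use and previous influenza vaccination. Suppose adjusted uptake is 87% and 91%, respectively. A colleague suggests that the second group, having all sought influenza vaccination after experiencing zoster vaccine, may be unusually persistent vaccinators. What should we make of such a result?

The separate group omits anyone whom zoster vaccination deterred from that season's influenza vaccine, whereas the concurrent group retains such people. To create the whole gap, however, roughly one in 23 intending influenza vaccinees would have to abandon it for two seasons over a different vaccine given at least a month earlier. That is unlikely in people with little reason to blame influenza vaccine. Both groups also chose both vaccines, and we adjust for previous vaccination and health care use. We will therefore report that concurrent administration is associated with uptake about four percentage points lower, consistent with, though not proof of, patients attributing zoster vaccine reactions to influenza vaccine.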